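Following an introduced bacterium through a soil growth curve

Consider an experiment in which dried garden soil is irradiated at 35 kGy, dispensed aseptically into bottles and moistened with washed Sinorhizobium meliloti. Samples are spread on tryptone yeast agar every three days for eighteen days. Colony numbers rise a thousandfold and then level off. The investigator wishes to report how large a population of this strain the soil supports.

The plateau cannot yet be assigned to the strain. High doses do not guarantee sterility, and a few surviving residents can multiply in rewetted soil until they dominate the plates. Incubate replicate uninoculated bottles under identical conditions and plate them on every sampling day, keeping plates for at least a week. Check each colony type from inoculated bottles by strain-specific PCR. Blank controls and confirmed identities validate the count, whereas an unchecked total is merely an upper bound. If residents grow, autoclave all the bottled soil, retest and repeat, since competition may lower the plateau.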